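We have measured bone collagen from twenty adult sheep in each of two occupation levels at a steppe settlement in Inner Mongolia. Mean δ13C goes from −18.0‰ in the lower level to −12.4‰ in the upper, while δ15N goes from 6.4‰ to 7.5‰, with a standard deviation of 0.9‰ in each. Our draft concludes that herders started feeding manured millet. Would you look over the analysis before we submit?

Paired increases like these arise whenever animals eat more of something high in both isotopes. Manured millet is one such food, but wild C4 herbs can be another. In your region they can average about 2.3‰ above coexisting C3 herbs in δ15N, from around 1‰ for foxtail grass to 5‰ for amaranth. Your draft credits any such natural contribution to farming, so work out its size first.

1. Set D, the wild C4 minus C3 difference in δ15N. Ideally, compare plants within the same unmanured sites and weight them by what sheep eat. Collect plenty, since one species can vary by several per mil across a region. Meanwhile, use 2.3‰.
2. Estimate the C4 fraction as f = (sample δ13C − C3 endmember)/(C4 endmember − C3 endmember). Provisional collagen endmembers of −20.5‰ and −6.5‰ give 0.18 and 0.58. If the forage nitrogen concentrations, N4 and N3, differ, replace each f with fN4/[fN4 + (1 − f)N3].
3. Predict the rise from wild grazing as D × (f2 − f1). This is 2.3 × 0.40, or about 0.9‰.
4. Subtract it from your observed 1.1‰, leaving 0.2‰. Sampling alone contributes a standard error of 0.28‰. Assuming uncertainties of 1‰ in D and 0.05 in the diet shift, the total is √[0.28² + (0.40 × 1)² + (2.3 × 0.05)²], about 0.5‰.
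5. Vary D. Values of 1‰ and 5‰ leave +0.7‰ and −0.9‰. Zero leaves the full rise, and negative values enlarge it.

The default rests on limited modern plant data, and findings elsewhere are mixed. Check it using wild herbivores from your levels, whose slope of δ15N against f estimates D, and measure any charred millet.

For now, write that wild forage is sufficient to explain the change. Millet feeding remains possible, but these values do not establish manuring.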